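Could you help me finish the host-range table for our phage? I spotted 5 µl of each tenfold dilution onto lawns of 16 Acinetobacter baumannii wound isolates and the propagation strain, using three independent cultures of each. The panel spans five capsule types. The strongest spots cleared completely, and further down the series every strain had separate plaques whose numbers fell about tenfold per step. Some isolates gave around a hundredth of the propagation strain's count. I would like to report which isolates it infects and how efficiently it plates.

You can report all 16 as hosts and calculate efficiency of plating from the counts you have.

Lawn results in A. baumannii are ambiguous when a strain shows nothing, or clears without ever resolving into plaques. Such pairs may still replicate in broth, so they need low-dose passage followed by titration on a strain that gives plaques. Every one of your strains produced separate plaques that tracked dilution. A plaque grows through successive rounds of infection, so replication is already demonstrated and passaging is unnecessary.

1. For each strain and replicate, choose the spot with the most plaques that you can still count separately.
2. Calculate the titre as plaques divided by the product of 0.005 ml and the dilution. For example, 20 plaques at 10^-6 would correspond to 4 × 10^9 PFU/ml.
3. Divide each isolate's titre by the titre of the same stock on the propagation strain in the same run. This ratio is the efficiency of plating.
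4. Take log10 of the three ratios and report their mean and standard deviation, or convert the mean back to a geometric mean.
5. Where an estimate rests on only a handful of plaques, plate a larger volume in a full overlay. Small counts are noisy, so avoid ranking isolates on twofold differences.
6. Tabulate each isolate with its capsule type, plaque appearance and efficiency of plating. State the medium, temperature and reference strain.

The isolates near 0.01 belong in the table as hosts with reduced plating efficiency. Describe all the values as measurements on agar, and limit the coverage claim to this panel.

If you later consider treatment, compare OD600 curves with and without phage at a multiplicity of infection of 1, using only readings taken before clumping. That addresses growth suppression, which your present table does not need to establish.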